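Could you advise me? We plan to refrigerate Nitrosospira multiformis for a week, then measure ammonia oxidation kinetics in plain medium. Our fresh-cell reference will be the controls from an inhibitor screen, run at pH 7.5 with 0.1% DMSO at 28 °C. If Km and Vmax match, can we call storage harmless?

Not yet, because your reference receives something that your stored cells don't. A baseline that does its own damage conceals damage elsewhere. Antiviral coatings can look useless beside bare steel, which itself reduces recoverable virus during long wet contact. Your match could likewise mean that solvent and storage cost similar amounts.

For unknown reasons, 0.1% DMSO can lower both apparent Km and Vmax by about a tenth to a third without affecting growth, and your species appears more sensitive than Nitrosomonas europaea. Laboratories disagree, so check. Split four independent fresh cultures, run saturating substrate curves with and without DMSO, and compare each parameter. Judge storage against the solvent-free curves.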